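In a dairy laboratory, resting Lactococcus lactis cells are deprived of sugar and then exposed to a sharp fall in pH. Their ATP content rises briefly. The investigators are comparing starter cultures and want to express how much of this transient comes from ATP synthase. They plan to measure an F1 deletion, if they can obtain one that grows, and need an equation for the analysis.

Define R as the ATP change per biomass after a pulse, minus the change after a mock addition. Following acid, the parent gives R(parent) = S + N, where S requires intact synthase and N does not. A deletion gives R(mutant) = N′. Hence

R(parent) − R(mutant) = S + (N − N′).

If a starved F1 deletion also loses substrate-level phosphorylation, N′ may approach zero. Its trace looks like a perfect blank while the subtraction overestimates S by as much as N. Nor can N be assumed negligible, since a metabolically capable FO deletion can still gain ATP after acid.

We therefore need an independent test of the other routes. Seek both deletions, and treat portions of every starved strain with acid, mock or 5 mM glucose. A glucose response near the parent's supports N′ ≈ N, making the difference a provisional S. Report N′ as unexplained. A weak glucose response disqualifies that mutant, and without a qualifying mutant S remains unknown.

Which deletion, if either, is usable in Lactococcus cannot be predicted from other species.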